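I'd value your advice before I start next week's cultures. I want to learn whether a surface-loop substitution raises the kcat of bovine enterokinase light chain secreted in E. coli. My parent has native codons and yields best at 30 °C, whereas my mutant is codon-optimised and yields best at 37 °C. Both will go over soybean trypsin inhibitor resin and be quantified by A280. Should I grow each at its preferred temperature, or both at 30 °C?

Grow both at 30 °C, but first introduce the substitution into the parent's own gene. With this enzyme, preparations differing only in codon usage or expression temperature can be severalfold apart in apparent kcat, and your resin cannot be trusted to even that out. Use the same host, induction and purification too.

Even a matched pair can swap places under other conditions, so make at least two independent preparations of each and repeat the pair at 37 °C. Compare kcat/Km, and titrate active sites if you can. Claim a gain only if it exceeds the scatter between preparations at both temperatures.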